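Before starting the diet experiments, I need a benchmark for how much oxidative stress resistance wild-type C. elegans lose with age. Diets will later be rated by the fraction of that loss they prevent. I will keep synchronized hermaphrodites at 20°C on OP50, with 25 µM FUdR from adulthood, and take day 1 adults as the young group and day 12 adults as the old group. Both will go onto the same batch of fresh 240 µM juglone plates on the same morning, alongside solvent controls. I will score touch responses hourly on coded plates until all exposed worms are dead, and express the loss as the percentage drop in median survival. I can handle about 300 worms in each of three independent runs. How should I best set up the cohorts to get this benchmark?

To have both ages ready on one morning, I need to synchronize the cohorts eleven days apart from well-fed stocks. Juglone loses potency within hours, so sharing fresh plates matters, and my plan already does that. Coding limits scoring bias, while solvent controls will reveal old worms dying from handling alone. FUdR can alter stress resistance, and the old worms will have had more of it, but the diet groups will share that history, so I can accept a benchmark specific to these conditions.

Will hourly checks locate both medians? They should if deaths spread over several hours, but even exact medians give the full loss only if my young group sits at the peak of resistance. Day 1 adults have barely finished their last molt and could still be gaining resistance. With just two ages I would never see that, and too small a benchmark would exaggerate the fraction that every diet prevents.

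The size of this risk cannot be worked out from my design. A small amount of experimental evidence with juglone suggests that day 1 worms can fare even worse than day 12 worms, with the best survival around day 3, for reasons that remain unclear. My loss could then come out negative. Results vary between laboratories, so I should locate the peak myself before choosing a reference.

I will synchronize five staggered cohorts and test day 1, 3, 5, 8 and 12 adults together on one fresh batch, scoring hourly on coded plates. Each age gets 48 worms on juglone and 12 on solvent, which uses my 300. I will take the age that survives best over the three runs as the young reference, and rate diets against the fall from there to day 12.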